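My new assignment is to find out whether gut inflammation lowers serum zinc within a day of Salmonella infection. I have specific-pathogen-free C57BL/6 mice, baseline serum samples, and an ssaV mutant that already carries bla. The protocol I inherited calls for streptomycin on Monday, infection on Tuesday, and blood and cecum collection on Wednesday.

I need colitis by Wednesday, and intact SPI-1 does not guarantee it. Streptomycin can leave mice full of this SPI-2 mutant yet scarcely inflamed. Ampicillin spares different commensals and can yield about a hundred times more day-one lipocalin-2. After confirming resistance, I will gavage 20 mg ampicillin sodium salt in 50 µL sterile water, then give 5 × 10^7 CFU orally 24 hours later. The evidence covers few colonies, so I will pilot ours, looking for inflamed ceca and fecal lipocalin-2 rising well past 200 ng/g.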